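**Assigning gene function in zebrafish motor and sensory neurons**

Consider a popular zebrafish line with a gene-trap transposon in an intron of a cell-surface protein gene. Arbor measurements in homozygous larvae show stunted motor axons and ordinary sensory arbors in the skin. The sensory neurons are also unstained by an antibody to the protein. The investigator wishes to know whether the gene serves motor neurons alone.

That conclusion requires an allele known to make no functional product. An intronic trap leaves coding exons available, so occasional splicing past the insert may sustain one neuron class even while another fails dramatically.

Generate a heritable deletion that removes essential coding sequence, outcross carriers to standardize the background, and intercross them. Establish by western blot, using a validated antibody, that homozygotes lack the protein. Then measure both arbor types in deletion and trap homozygotes at the same stage, with wild-type and heterozygous siblings scored separately. Sensory defects confined to the deletion suggest that the trap concealed a common requirement.

Treat the blank staining as a separate question. Consult single-cell expression data spanning axon outgrowth, or tag the endogenous protein and image entire neurons, since protein in the arbor can be missed at the soma.

How often traps spare whole cell types is uncertain. Test yours for normally spliced RNA and full-length protein, and keep using it if it matches the deletion for each cell type and measurement.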